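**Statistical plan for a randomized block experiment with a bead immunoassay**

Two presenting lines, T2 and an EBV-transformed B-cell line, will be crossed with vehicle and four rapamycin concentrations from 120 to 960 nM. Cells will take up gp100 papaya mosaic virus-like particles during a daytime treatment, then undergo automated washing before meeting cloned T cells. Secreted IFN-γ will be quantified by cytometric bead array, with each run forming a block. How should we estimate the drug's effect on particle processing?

The estimate will come from a comparison between particles and minimal peptide, so antigen form will be added as a third factor. Every combination of line and concentration will receive each antigen in separate wells, at amounts giving similar, subsaturating responses under vehicle.

A particle-only dose curve would not isolate processing. Both lines elicit less IFN-γ after rapamycin despite extensive washing, including with peptide that needs no processing, probably because a shared step is suppressed. Reading the supernatant with beads does not change this, and normal early viability, uptake or MHC-I does not rule it out. We expect both responses to decline.

Within each block, line and concentration, we will compute:

D = log(particle response with drug ÷ particle response with vehicle) − log(peptide response with drug ÷ peptide response with vehicle).

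We will report mean D across blocks with its confidence interval, alongside particle uptake. Negative values mean that particles lose proportionally more response than peptide, and positive values mean that they lose less. Only departures from zero that uptake cannot explain will be listed as possible processing effects.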